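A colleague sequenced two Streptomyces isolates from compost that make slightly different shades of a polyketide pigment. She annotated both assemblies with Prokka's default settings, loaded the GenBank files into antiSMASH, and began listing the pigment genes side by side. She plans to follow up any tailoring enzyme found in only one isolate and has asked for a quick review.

Rerun antiSMASH on each unannotated assembly FASTA with `--genefinding-tool prodigal`, and make the list from those gene calls. By default, Prokka throws out coding sequences that overlap a predicted RNA, even a questionable tRNA on the other strand. An enzyme encoded by both isolates could therefore seem unique to one, offering a persuasive but false explanation for the colour. Switching on gene finding with her present files will not help, because antiSMASH skips that step for records that already contain genes. She can restore her locus tags afterwards by coordinates and strand.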